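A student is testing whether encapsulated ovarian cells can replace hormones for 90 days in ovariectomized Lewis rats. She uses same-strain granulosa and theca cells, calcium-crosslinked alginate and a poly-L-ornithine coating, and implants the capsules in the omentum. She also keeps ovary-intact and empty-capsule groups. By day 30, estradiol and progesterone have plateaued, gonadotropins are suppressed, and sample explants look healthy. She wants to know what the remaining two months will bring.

Question 1: Can she extend the plateau to day 90?

She cannot safely do so. Estradiol may begin a partial decline around day 40-60 despite unchanged progesterone, low gonadotropins and intact capsules containing viable cells. Findings vary by lab without a known explanation, so she must check her own animals.

Question 2: How should she detect and size a loss?

Above all, she should assay estradiol weekly through day 90. She can then calculate the retained fraction, R = (T90 − C90)/(T30 − C30), where T and C are the treated and empty-capsule means on those days. A value near one indicates maintained output.

Question 3: What should she suspect if nothing but estradiol changes?

The gel comes before luteinization, with calcification as one unproven mechanism. She should compare calcium with strontium crosslinking, examining each rat's slope after day 40 and staining early and late explants for mineral. Strontium's benefit has had little testing. Decline and deposits only with calcium point to the gel, whereas decline in both groups or rising progesterone calls for examining cell loss, oxygen supply and luteinization.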